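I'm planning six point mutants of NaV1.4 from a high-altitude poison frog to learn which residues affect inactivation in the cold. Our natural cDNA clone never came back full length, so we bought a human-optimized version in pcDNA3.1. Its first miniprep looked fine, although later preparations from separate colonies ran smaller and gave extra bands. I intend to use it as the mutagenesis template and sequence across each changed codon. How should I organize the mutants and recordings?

Fix the parent plasmid before making any mutants. Those smaller preparations suggest that it rearranges in E. coli, which can happen despite commercial optimization. Every mutant must go through bacteria again, and a short read across the changed codon would miss a distant deletion. You could then blame a residue for the loss of current from a broken gene.

First, sequence the suspect preparations completely. You can also try extra colonies at 30 °C in a strain for unstable DNA, but if independent clones keep changing, build a new parent whose DNA is as dissimilar as possible to the original and whose protein is identical.

To do so, obtain the true sequence from uncloned PCR products of the frog's cDNA. Give each residue the synonymous codon furthest from the native one, and use distance from your purchased version to decide ties. Then get rid of any new repeats, promoter-like motifs, extreme GC stretches and rare-codon runs. Divide the bases still matching the native gene by the coding length, and favor the design with the lowest practical fraction. Check that it translates correctly, and have it made exactly as submitted, without the vendor's optimizer.

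Nobody has established how much divergence is enough, and the approach rests on just two related frog genes. Show that your new parent survives regrowth before investing in the panel.

Now introduce the six substitutions into that parent. Digest and sequence the whole plasmid for every batch that will be transfected. Record the parent, mutants and mock-transfected cells in the same sessions at each temperature.

Pilot the parent first, since even intact frog channels may yield severalfold less current than human NaV1.4. Make sure its signal stands far enough above the mock background to fit inactivation in the cold. Only with verified plasmids can you attribute differences to your substitutions.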